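Can collecting more leave you with less? In mass spectrometry, each spectrum is awarded to its best-scoring candidate sequence. Fill your database with doubtful predictions, and impostors of the right mass win spectra from real peptides. Deleting those matches afterwards won't bring the right ones back.

Or take RIG-I, a sensor of viral RNA. A mutant that cannot let go of host RNA carries a bigger load, yet that load barely stimulates reporter cells, probably because host RNA has taken the viral RNA's place. Both systems have only so many seats.

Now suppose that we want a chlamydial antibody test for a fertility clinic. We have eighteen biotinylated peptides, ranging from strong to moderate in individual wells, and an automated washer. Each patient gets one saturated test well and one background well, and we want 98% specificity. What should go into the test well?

Again the seats are limited, and seating one guest turns away another. Our streptavidin sites are the spectra, or the sensor molecules. For any patient, every peptide she doesn't recognise takes room from one she does. Use all eighteen, and you might call her unexposed.

You may object that antigen is in excess. Even so, mixtures typically read below a serum's best peptide, probably because an antibody's second arm finds no matching neighbour. Strong peptides can afford that loss. Moderate ones often can't, whatever they covered separately.

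So rank your peptides by strength and frequency of recognition, and mix only the strong ones, equally. Labs get different answers with small mixtures, so check yours. Set its own cutoff at 98% specificity, and run it against separate wells on the same sera, weak reactors included.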